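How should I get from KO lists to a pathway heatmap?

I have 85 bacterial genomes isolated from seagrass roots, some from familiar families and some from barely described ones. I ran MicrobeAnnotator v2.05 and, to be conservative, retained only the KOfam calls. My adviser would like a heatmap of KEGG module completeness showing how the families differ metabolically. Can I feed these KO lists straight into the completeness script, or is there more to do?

There is more to do, because the KOfam label doesn't guarantee that a hit passed any test. Profiles made from very few sequences come without a bit score threshold. KofamScan and anvi'o skip them by default, but your version takes any match, regardless of score or e-value. Your heatmap could show pathways that aren't there, especially where one KO completes a module.

The fix that matters most is to open the `ko_list` file from the release you used, pull out every KO whose threshold isn't a number, and strip those KOs from all 85 lists.

If you care about one of them, run its profile against the sequences it was built from and use the lowest score as your minimum for restoring hits. Don't substitute a plain e-value filter, since relatives doing other jobs can pass it. If you can't rescore, gray out the dependent modules as unassessed. For all remaining profiles, keep the hits that meet their thresholds.

Then look after your barely described families, which lose the most real genes to strict thresholds. Get the unfiltered hits, repeating the search if they weren't saved. For each protein still without a KO, gather hits with an e-value no higher than 1e-5 and at least half the threshold score. If they all name one KO, assign it. Otherwise, leave the protein blank. Anvi'o implements this rule, but set the fraction to 0.5 yourself. Expect very roughly a tenth more annotated genes, depending on the family.

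Now recompute completeness from each protein's accepted hit with the lowest e-value. Draw the heatmap before cleaning, after removal, and after rescue, and trace any short module that is surprisingly complete across unrelated families back to its hits.

Rescue has only been validated computationally, in bacteria, and its cutoffs aren't proven optimal. It can pick up enzymes for related substrates, so inspect alignments, domains, and gene neighborhoods wherever a claim rests on one call.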